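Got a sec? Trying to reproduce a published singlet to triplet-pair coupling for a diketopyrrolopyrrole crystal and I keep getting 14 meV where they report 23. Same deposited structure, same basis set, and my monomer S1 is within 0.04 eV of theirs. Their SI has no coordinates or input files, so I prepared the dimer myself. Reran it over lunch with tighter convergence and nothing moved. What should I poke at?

I'd poke at the dimer geometry first. A matching monomer S1 says little about intermolecular overlap, and a slip of 0.1 to 0.2 Å can change these couplings by as much as your discrepancy. Your rerun has already dealt with convergence.

Make sure you have the same pair. Generate all symmetry-distinct close neighbours, including both components of any disorder, and compare them with whatever distances or packing figure the paper gives. If the two molecules aren't related by inversion, calculate the coupling with the singlet on each in turn, since the values can differ and they may have quoted the larger.

Then look at the preparation. X-ray bonds to hydrogen are about 0.1 Å too short, so authors often normalise or optimise them without saying so. They also trim side chains to methyl, or superimpose an optimised monomer on the crystal positions, which changes bond alternation and any aryl twist. Run the raw pair, one with only hydrogens relaxed and one built from optimised monomers, keeping the side chains consistent. If a chain lies over the partner's π core, trimming it might also change the coupling, so try that pair with both full chains and methyl caps. If those span 23 meV, preparation is enough to explain the gap.

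Next comes the definition, which you can check while those run. A symmetric delocalised singlet can give √2 times the localised coupling, taking your 14 to about 20 meV, and a missing triplet-pair spin factor can contribute √(3/2). Check too whether they quote the direct element or an effective coupling through charge-transfer states. The latter depends strongly on the charge-transfer energies, and so on dielectric screening, as well as on the relative signs of the two pathways. Different diabatisation schemes also give different values. If they tabulate transfer integrals, compare those: a mismatch points to geometry or orbitals, while a match points to energies or the formula.

If nothing closes the gap, send the authors your coordinates and ask for their input file. Meanwhile, reproducing their trend across several compounds, if they report one, is good enough to proceed.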